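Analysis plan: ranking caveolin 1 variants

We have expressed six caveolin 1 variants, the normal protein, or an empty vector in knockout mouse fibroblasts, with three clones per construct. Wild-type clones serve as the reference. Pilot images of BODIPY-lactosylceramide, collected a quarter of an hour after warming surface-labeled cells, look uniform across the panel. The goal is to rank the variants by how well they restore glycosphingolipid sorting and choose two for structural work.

The usual analysis would score each variant's resemblance to wild type after brief uptake, but even empty-vector cells would pass that test. Caveolae bud slowly, and other routes probably carry most early traffic. Rescue must be scored after prolonged lipid excess, when there is a defect to correct. Extending the pilot's chase would add no lipid.

1. We will keep cells in 5 µM albumin-complexed probe for 3 hours at 37 °C, wash, and chase without probe for 1 hour at 37 °C.
2. We will add 20 nM LysoTracker Deep Red late in the chase and image live.
3. Each cell's score, F, will be its background-corrected BODIPY intensity within the LysoTracker mask divided by its whole-cell intensity. Shifting one channel by more than a punctum's width will estimate chance overlap. Clones will be the replicates.
4. Flow cytometry will measure total retention, and a Golgi marker will identify the perinuclear pool.
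5. Parallel cold-binding and 15-minute samples should match across constructs. A mismatch will flag possible differences in labeling or early trafficking.
6. Before ranking, we will require empty-vector clones to exceed wild type in F, and the normal protein to reverse this. The supporting evidence is largely qualitative and results vary between laboratories, so this check is essential.
7. We will calculate rescue as (F of empty vector − F of variant) / (F of empty vector − F of normal protein). If the denominator is indistinguishable from zero, we will not rank.
8. To exclude a dye artifact, we will load 5 µM unlabeled GM1 with 0.2% albumin for 3 hours and seek inclusions with 0.5 µM Nile red. Probe metabolism by thin-layer chromatography and cathepsin substrate cleavage should be similar across lines.

The ranking will describe sorting under lipid excess. It will not establish initial uptake rates or function at normal loads or in animals.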